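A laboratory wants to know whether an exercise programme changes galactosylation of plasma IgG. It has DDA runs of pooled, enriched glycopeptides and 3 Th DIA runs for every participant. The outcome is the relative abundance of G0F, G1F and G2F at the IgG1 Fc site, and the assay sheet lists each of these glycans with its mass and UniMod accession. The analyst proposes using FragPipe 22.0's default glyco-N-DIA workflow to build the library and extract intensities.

Use the default library workflow as proposed. Its suitability follows from the path each signal takes.

A glycopeptide selected in DDA produces a spectrum, which the search assigns to a peptide and glycan. Export turns that assignment into a library entry, and DIA extraction uses the entry to locate and integrate fragment peaks. A glycoform is therefore measurable only if it is both identified and exported.

In version 22.0, default export requires a UniMod identifier. Broad plasma surveys can lose almost half their identifications at that step, however many runs are added, and they benefit from searching DIA directly in Byonic with precursors calculated from MS1. Here, all three glycans have accessions, so that condition removes nothing the outcome needs.

Search the pooled DDA files at a 1% false discovery rate, build the library and quantify the participants, reviewing peaks and Y ions as usual. For each sample, divide each glycoform's intensity by the sum of the three. Then compare those fractions before and after the programme.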